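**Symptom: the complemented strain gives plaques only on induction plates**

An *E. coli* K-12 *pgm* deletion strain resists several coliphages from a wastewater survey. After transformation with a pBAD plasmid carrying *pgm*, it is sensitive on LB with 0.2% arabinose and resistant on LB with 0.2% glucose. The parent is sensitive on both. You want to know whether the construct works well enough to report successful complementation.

**Possible causes:** The construct may work, or the sugars may be changing susceptibility themselves. Arabinose can rescue a sugar-metabolism mutant despite no apparent bypass and no rise in measured polysaccharide. Glucose can also suppress infection. Evidence for these effects is thin, and they need testing in *E. coli*.

**Check:** Plate dilutions of every phage on the parent, the deletion strain with empty pBAD and the complemented strain. Use plain, arabinose and glucose LB. Normalize each titer to the parent's on the same medium, then inspect the empty-vector arabinose plate first.

**Action:**

- If it remains resistant while the complemented strain is sensitive, report complementation.
- If it is partly sensitive, credit *pgm* with the additional gain only.
- If it equals the complemented strain, use a native promoter or non-sugar inducer and try again.
- If only the complemented mutant recovers on plain LB, leaky expression probably explains it, and this supports complementation.

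An inability to catabolize arabinose may reduce the risk, but that is unverified, so run the check in such strains too.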